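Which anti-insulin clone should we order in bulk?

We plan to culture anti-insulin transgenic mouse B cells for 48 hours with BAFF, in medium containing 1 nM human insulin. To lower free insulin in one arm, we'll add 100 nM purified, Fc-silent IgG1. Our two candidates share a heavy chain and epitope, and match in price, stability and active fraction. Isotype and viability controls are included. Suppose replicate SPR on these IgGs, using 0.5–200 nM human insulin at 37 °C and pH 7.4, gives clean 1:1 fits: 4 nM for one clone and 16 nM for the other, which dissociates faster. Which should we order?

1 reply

Start with whether a fourfold affinity difference still matters with that much antibody. Your 100 nM IgG supplies about 200 nM sites against 1 nM insulin, so almost all sites stay empty and the free fraction is roughly Kd divided by Kd plus 200 nM. That leaves about 20 pM free insulin with the 4 nM clone and 74 pM with the 16 nM clone. Both bind most of the hormone, but the remainder is what you care about, and it differs nearly fourfold.

Could the SPR ranking mislead you? Avidity would be a concern if bivalent IgG had been flowed over immobilized insulin, but insulin is your titrated analyte, and at 0.5–200 nM it is essentially monomeric. The series brackets both constants, the fits are clean, and you measured the actual IgGs against the right insulin at culture temperature and pH. Those numbers should transfer reasonably well to the medium.

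The faster dissociation gives the weaker clone no advantage either. Quick release can help an antibody unload antigen in endosomes and recycle in an animal, but your dish has no comparable clearance route. Over 48 hours the antibody acts as an equilibrium buffer. Any insulin the cells consume is replenished from the bound pool, with the tighter clone holding the free level lower.

With these particular B cells, I would also consider whether bound insulin could become a stimulus. If the transgenic receptor recognizes a different surface, an IgG carrying two insulins might crosslink it. However, only about one site in two hundred is occupied, so doubly loaded IgG amounts to a few picomolar with either clone. Their shared epitope means any receptor access to bound insulin should also be similar, and the silent Fc removes inhibitory Fc receptor engagement. None of that separates the candidates.

Order the 4 nM clone. With price, stability and active fraction matched, I am very confident it is the better purchase for lowering free insulin.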